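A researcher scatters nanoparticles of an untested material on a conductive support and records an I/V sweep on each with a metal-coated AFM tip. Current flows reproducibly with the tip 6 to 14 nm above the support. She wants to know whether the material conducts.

**Does exceeding tunnelling range prove conduction?**

No. Leakage can make insulators look conductive at heights up to roughly 20 nm.

**Should she simply adopt 20 nm as her threshold?**

No. Findings vary between laboratories, and her limit could be far lower. She should measure insulating and conducting particles under identical conditions, plotting near-zero-bias dI/dV against tip height.

**Which sweeps can she then interpret?**

She can use those above the height where the insulator's slope vanishes into noise while the conductor's remains large. Lower sweeps establish neither conduction nor insulation.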